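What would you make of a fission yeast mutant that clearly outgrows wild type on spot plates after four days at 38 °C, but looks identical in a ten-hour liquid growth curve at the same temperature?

I'd take it as a probably real phenotype that needs longer than ten hours to appear. That curve covers only three or four doublings at best, and wild type fission yeast can keep dividing for a while after a shift before heat damage catches up with it. A spot reflects many more generations, so your mutant may be better at sustaining growth or staying alive, with no change in its initial rate.

These are the explanations I'd consider, likeliest first:

1. The difference develops late. Keep both strains at 38 °C for 48 to 72 hours, diluting into prewarmed medium to hold the OD between about 0.05 and 0.5, and plot cumulative doublings. I'd expect the wild type to tail off first.
2. OD is hiding arrest or death. Fission yeast that stop dividing often keep elongating, so OD rises anyway. At 0, 10, 24 and 48 hours, look for long, swollen or multiseptate cells, and plate a counted number on YES at 30 °C to measure survival.
3. The temperatures differ. Half a degree matters this close to the growth limit, so use the same probe in a dummy flask and beside the plates. Spotting at 36, 37 and 38 °C will show how narrow the window is.
4. The advantage depends on the medium or starting state. Use the same recipe for both assays and start both from the same exponential cultures, because stationary cells are much more heat resistant. Include a 30 °C plate to confirm equal loading.

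The extended culture with viability counts tests the first two together, so start there. Adding phloxine B at about 5 mg/L to your plates is also useful, since colonies with many dead cells turn dark pink.

If liquid still shows nothing, compete the mutant against a marked wild type for several days, or simply quantify colony formation at 38 °C as your assay. Before building on it, check that the phenotype follows the mutation through a backcross.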